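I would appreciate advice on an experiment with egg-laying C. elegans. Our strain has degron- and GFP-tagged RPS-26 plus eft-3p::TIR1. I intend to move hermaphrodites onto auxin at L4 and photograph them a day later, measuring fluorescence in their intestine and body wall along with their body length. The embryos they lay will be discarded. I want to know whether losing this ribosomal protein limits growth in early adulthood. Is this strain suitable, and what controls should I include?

Your strain suits the job. You would need to think about germline drivers if you wanted the next generation to hatch with less RPS-26. For that purpose sun-1p::TIR1 works, while a gld-1p line leaves hatchling levels unchanged. But you are discarding the embryos and measuring the soma of the animals you treat, and eft-3p is the standard driver for that.

Synchronize the worms and split the L4s between plates with 500 µM auxin and plates with solvent alone. Match the food and temperature. Use the same tagged strain in both groups, because ribosomal tags slightly reduce body size and a wild-type comparison would mix that with the effect of depletion.

Photograph a sample at transfer for a starting length, then image both groups after 24 hours with identical settings. Measure background-corrected GFP per pixel in the somatic tissues, allowing for gut autofluorescence, to confirm the loss. Compare the gain in length between groups across several independent batches.

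Go ahead with eft-3p::TIR1 as planned.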